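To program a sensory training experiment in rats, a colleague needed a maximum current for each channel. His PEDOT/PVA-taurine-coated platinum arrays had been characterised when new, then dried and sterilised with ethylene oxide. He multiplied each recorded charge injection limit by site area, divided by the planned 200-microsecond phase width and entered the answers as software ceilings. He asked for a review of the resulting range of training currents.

Converting fabrication values into current ceilings is common, but it assumes that the coating survives processing unchanged. Its injection limit is likely to be lower after drying and ethylene oxide, even if charge storage capacity seems intact. His highest training currents could therefore polarise the electrodes too far.

He should take sterilised, aerated arrays from this batch, rehydrate them completely in buffered saline and deliver charge-balanced biphasic pulses with 200-microsecond phases. At each amplitude, he subtracts the immediate access voltage from the voltage closing the cathodic phase. The current at which this reaches −0.6 V against Ag/AgCl is the bench maximum. Multiplying it by phase width and dividing by geometric area gives the baseline limit from which to rebuild his table.

An arbitrary safety discount would be a guess, because the decline is only thinly documented. Testing the same arrays identically before and after processing would reveal its size. Even the revised ceilings remain provisional until he has checked polarisation in the implanted animals at 200 microseconds.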